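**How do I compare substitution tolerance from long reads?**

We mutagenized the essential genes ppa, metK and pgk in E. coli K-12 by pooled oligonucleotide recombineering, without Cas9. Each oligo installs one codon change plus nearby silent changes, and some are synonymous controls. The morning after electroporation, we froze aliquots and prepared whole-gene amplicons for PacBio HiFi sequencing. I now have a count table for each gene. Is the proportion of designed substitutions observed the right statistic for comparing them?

**Best answer:** Counts like yours arise whenever an edited chromosome is in the tube at harvest, whether or not its cell could keep dividing. A newly edited cell still contains protein made before the edit, and a defective variant can take many generations to fade. The delay differs between genes, so next-morning proportions overstate tolerance unequally, however accurate the sequencer.

Your statistic is fine once dropout has levelled off in all three pools. To get there, use your existing synonymous counts to estimate editing coverage, then grow the aliquots overnight and sample them as generation zero. Start three cultures per pool and never let OD600 exceed 0.5. Transfer around 1,000 edited cells per variant. Without counterselection most cells will be unedited, so divide that number by the edited fraction to get the total needed.

Count generations as the sum of log2(final OD/starting OD) across passages, and collect at 5, 10 and 15. Order enough reads to give ample, similar depth per edited variant, and require each counted read to show the codon change together with its silent changes.

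Now plot, for each gene, the proportion of edits with fewer than about ten reads over time. **Use a single endpoint where every curve is nearly flat.** Fifteen generations is a starting guess with narrow support, so keep going if any curve rises. Report present over designed at that point, along with the decline from your first estimate.

Because slow, viable variants can also wash out, inspect the trajectories. For variants starting with five or more reads, fit log frequency against generations, weight by inverse Poisson variance, and subtract the modal slope. Flag steeply declining survivors. Confirm agreement with independently made libraries and depletion at catalytic residues, and remake any implausible survivor as a single strain before trusting it.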